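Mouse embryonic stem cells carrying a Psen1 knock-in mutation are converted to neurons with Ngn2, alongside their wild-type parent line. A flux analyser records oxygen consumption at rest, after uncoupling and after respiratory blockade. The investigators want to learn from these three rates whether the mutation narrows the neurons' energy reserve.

Subtracting the blocked rate from the other two gives basal and maximal respiration, and maximal divided by basal expresses spare capacity. If mutation-related oxidative stress lowers that ratio, antioxidant-rich medium can erase the genotype difference. It follows that both lines should be compared primarily in B-27 minus antioxidants, starting on day 5.

The gap also takes time to develop. Measure on days 12 and 20, since Ngn2 alone may require the later date, while adding miR-9/9* and miR-124 favours the earlier.

Human findings conflict, so test this reasoning in mouse cells by running both media.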